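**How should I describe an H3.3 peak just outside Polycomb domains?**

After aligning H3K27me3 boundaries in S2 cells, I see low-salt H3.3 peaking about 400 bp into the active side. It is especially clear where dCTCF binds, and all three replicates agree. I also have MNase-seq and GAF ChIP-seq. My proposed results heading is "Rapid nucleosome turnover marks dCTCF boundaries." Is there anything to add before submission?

Overlay S2 metabolic labeling data, such as CATCH-IT, and let that track decide the direction of turnover. Your heading is probably backwards. At dCTCF boundaries, new-histone incorporation is lower than in the surrounding chromatin despite the H3.3 peak. The genome-wide correlation fails here, and matching replicates show only that the enrichment is reproducible.

Keep your boundaries oriented alike, and separate those with dCTCF within 1 kb from the other classes. Plot H3.3, labeling and MNase density together, then compare your 400 bp position with its flanks. Check that any labeling dip remains once occupancy is considered, because fewer nucleosomes can also mean less label. Repeat this at GAF sites, where both signals should climb, and at non-boundary dCTCF sites, which should lack the disagreement.

If you cannot add labeling, use "H3.3 is enriched at dCTCF boundaries" and mention that existing labeling data indicate locally reduced turnover. Treat that as a likely direction, since it comes from averaged profiles in a single line and its magnitude is unsettled.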